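How many things does a drug change when you add it to change one?

Neuroscientists expect blocking a calcium channel to reduce calcium entry. Yet blocking N-type channels in a neuron's branches can increase it. Those channels normally activate potassium channels that cut the voltage spike short. Without that help, the spike lasts longer and admits calcium by other routes.

Botanists meet a similar puzzle when they repeatedly dose flower buds with iodide to remove hydrogen peroxide. Another oxidant, superoxide, rises in the petals, and nobody knows why. Altered cell shapes could reflect either change. The two cases share a logic: the treatment moves a second quantity that may also affect the result.

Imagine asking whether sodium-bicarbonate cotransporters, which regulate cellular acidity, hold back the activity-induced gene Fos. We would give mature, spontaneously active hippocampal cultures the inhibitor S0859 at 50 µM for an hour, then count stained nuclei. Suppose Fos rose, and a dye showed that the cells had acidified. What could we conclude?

Again, a single treatment stands in for a single cause. The second quantity here, like the spike or the superoxide, is inhibition through GABA-A receptors. Losing it should raise firing and Fos, falsely suggesting that transporters keep the gene quiet.

Although the evidence is limited, this concentration can shut down postsynaptic GABA-A responses within minutes while sparing excitatory glutamate currents. Acidification doesn't settle anything, because both actions can occur together. We could say only that S0859 raised Fos. To go further, measure GABA-A conductance with and without the drug, and see whether matching any block with the antagonist gabazine raises Fos too. Then knock down the transporter, and credit it only if Fos rises while that conductance stays intact.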